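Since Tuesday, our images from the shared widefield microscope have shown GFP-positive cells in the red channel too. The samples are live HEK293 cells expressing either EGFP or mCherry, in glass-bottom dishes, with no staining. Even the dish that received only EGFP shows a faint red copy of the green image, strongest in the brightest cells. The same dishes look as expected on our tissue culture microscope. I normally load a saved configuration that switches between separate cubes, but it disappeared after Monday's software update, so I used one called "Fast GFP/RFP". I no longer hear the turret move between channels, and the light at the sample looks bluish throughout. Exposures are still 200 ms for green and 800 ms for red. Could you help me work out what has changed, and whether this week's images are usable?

You're almost certainly seeing EGFP bleed-through caused by the new configuration. The silent turret suggests that "Fast GFP/RFP" uses one multiband cube and relies on switching the illumination. That light should turn green or yellow for mCherry, so the constant blue suggests the GFP excitation is staying on. EGFP's emission tail then passes through the red window, and your 800 ms exposure makes it obvious. Less likely, the preset is simply leaving the GFP cube in place for both channels.

To check, image the EGFP-only dish in the red channel and turn off the blue source manually. If the copy vanishes, you have the cause. If you can't control the colors separately, select the old red cube by hand, which should also remove it. Comparing the metadata from last week and this week may show exactly which cube and light settings changed.

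For your next session, rebuild the configuration with separate cubes and only the matching excitation for each channel, then test both single-color dishes. Ask the facility manager whether the old file was backed up, and mention the problem, since other users may be affected. You may also be able to reload the settings from an old raw image. Export a copy once it works.

This week's green images are probably fine, provided the mCherry-only dish looks blank in green under the same preset. Don't use the uncorrected red images for intensity, colocalization or calling double positives. Red images of dishes containing only mCherry may still show localization, but their intensities aren't comparable with earlier weeks.

If you can't repeat something, image both single-color dishes with the faulty preset before anyone changes it. After background subtraction, measure the red-to-green ratio in EGFP-only cells and subtract that fraction of each green image from its red partner. This requires identical settings and unsaturated pixels, and I'd still reacquire anything that depends on dim mCherry signal.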